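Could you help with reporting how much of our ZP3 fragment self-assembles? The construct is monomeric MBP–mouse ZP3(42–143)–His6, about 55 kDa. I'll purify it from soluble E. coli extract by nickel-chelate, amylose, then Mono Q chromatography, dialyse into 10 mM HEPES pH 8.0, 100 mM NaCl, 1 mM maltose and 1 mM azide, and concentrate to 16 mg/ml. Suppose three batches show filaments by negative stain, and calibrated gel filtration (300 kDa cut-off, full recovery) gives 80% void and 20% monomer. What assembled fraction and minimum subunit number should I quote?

Your column was presumably calibrated with globular proteins, whereas your assemblies are elongated and will elute early for their mass. An extended trimer or tetramer could therefore reach the void. To change the overall picture, though, such species would have to make up much of that peak. Visible filaments alongside monomer, with no intermediate peak, favour much longer polymers, so shape mainly means that the size limit is an apparent one.

I also considered whether leached nickel could bridge the His tags. At 16 mg/ml you have about 0.3 mM protein, so linking 80% of it would take roughly 0.1 mM nickel or more. That much is unlikely to survive amylose, Mono Q and dialysis.

Dividing 300 by 55 gives 5.5, which rounds up to six. I would report that about 80% of the purified fusion by mass, loaded from a 16 mg/ml stock in this buffer, forms assemblies with an apparent mass above 300 kDa, nominally at least six subunits by globular calibration. Add that negative stain shows filaments in all three batches. Use "assembled" for the 80%, since the void peak doesn't distinguish filaments from other large species.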